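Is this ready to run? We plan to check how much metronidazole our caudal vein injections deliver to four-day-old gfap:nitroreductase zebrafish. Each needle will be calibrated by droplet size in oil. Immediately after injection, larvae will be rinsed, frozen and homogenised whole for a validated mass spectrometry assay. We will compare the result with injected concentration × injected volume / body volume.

Variation between needles would be the common objection, but you calibrate each one. Your formula does treat a local delivery as evenly spread, and such averages can hide a high peak just downstream of the entry point. That is probably why this injection can ablate heart cells without detectably depleting retinal cells with the same transgene, when the dilution arithmetic predicts almost no killing.

For unevenness to mislead you, though, your answer would have to depend on where the drug sits. You are homogenising the entire larva, and its total content is the same wherever the bolus has reached. The whole-body average is exactly the prediction you need, so run the comparison as written.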